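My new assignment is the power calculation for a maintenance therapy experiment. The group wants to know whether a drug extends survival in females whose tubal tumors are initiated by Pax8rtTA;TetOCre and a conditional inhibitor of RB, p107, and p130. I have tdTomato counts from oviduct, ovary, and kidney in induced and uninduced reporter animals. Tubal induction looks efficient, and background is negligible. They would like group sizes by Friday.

Before choosing group sizes, I need to know what these mice will die of. The counts omit an organ where this mutation is dangerous. The driver can recombine in thymic epithelium without doxycycline, and disabling the RB family there can enlarge the thymus until breathing fails, at roughly two months. Our survival curves could end up measuring thymic disease.

I will request thymi from about six never-treated and six induced reporters of matching age. The untreated ones matter most, since they reveal drug-independent activity. On EpCAM-stained sections, I will divide tdTomato-positive epithelial cells by total epithelial cells, which keeps thymocytes from diluting the signal. The leak is not widely documented, so I want our colony's figure.

Any labeling means piloting the full genotype, induced and uninduced, even if reporter thymi look normal in size. We would monitor breathing and compare thymus weight and histology against Cre-negative littermates through the intended endpoint. If there is overgrowth, less doxycycline cannot rescue the design. I would propose validating an Ovgp1-based driver or grafting organoids recombined in culture.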